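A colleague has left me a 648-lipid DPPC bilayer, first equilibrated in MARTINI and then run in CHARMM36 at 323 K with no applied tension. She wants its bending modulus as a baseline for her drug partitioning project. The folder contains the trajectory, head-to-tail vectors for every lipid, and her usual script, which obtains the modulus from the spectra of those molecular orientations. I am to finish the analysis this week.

A hasty verdict would wrongly reject this box as too small. That worry applies when fitting height correlations between leaflets: they decouple near 0.82 nm⁻¹ in CHARMM36, against 1.1 in MARTINI, pushing the size for good precision to about 1,800 lipids. Her script analyzes lipid tilt spectra, which remain usable at higher wavevectors, so roughly 650 lipids is reasonable. I'll run it on the existing trajectory, check convergence across time blocks, and report the modulus with the surface and tilt definitions, since those affect the answer.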